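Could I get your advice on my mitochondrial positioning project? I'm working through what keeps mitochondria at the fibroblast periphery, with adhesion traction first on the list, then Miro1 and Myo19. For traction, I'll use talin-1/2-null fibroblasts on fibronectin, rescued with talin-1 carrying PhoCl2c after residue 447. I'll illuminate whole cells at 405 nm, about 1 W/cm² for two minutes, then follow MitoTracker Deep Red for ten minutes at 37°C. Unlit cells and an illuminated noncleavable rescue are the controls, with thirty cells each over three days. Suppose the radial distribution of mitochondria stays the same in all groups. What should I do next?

An unchanged distribution would let you move on only if the light had actually removed traction, so it helps to follow the steps between the two. Your cleavage site is sensible, because separating the head from the rod breaks the main connection between integrin and actin, and the double-null background leaves no talin-2 to compensate. Violet light can stall mitochondria, but your illuminated noncleavable cells should reveal that in the movies, and far-red imaging will not cleave the unlit controls.

I am less comfortable about how much talin gets cut. PhoCl is well suited to releasing or activating a protein, where converting part of the pool produces a clear effect. You need a loss of function, which depends on what remains. Even with an adequate light dose, molecules with immature chromophores cannot cleave, and photoconversion is incomplete. Tension should help pull the cleaved fragments apart, but surviving talin can take up their load while intact cytoplasmic molecules refill the adhesions. A rescue expressing more talin than it needs could lose a substantial fraction and keep pulling. All three groups would then look alike, and none of your controls would tell you why.

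Ten minutes is also a limited window. Motors can carry mitochondria many micrometres in that time, so it should catch abrupt release followed by inward transport, but it could miss a gradual drift of the network. Adding more cells would resolve neither uncertainty.

Before turning to Miro1 or Myo19, I would measure traction in a small set of cleavable and noncleavable cells on stiff but deformable fibronectin-coated bead gels, before and after your exact illumination. Follow mitochondria in those same cells for about an hour, scoring position relative to the current edge. Persistent force is a real risk, though I cannot say it is the likeliest explanation. I am quite sure, however, that traction should drop down your list only once you have seen it fall while the mitochondria stay put.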